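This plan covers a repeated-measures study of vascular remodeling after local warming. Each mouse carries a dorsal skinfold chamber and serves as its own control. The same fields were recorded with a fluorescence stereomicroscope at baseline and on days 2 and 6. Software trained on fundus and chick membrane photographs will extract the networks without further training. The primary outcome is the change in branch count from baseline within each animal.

Pairing will not cancel tracing errors if vessel width changes between sessions. The software may render a thick vessel as a lattice and label forks repeatedly, making dilation resemble sprouting. Counts can be inflated as much as about tenfold while length and overall appearance remain credible. Support for that size is slight, so we will measure the error on our instrument.

After fixing a rule on capillaries, one observer will mark junctions and trace length without overlays. Regions will cover the widest vessels at every time point, plus a fine-vessel area.

Inspection will begin inside the widest vessels at high zoom. Any loop, rung or second track within a lumen will be scored as false. Repeated fork markers, artifacts and missed branches will each have their own tally.

For matched regions, we will compute automated/manual by session and plot manual minus automated against their mean, for both counts and length. A falling trend excludes a fixed subtraction. If false junctions are common or vary by session, we will use manual counts, a retrained model or validated length.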